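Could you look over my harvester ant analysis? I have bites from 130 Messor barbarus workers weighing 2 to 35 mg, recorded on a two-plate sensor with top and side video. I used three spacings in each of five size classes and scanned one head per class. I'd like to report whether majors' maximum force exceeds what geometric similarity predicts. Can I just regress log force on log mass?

Find out first where each class bites hardest. Your minors open wider, but their best angle may be wider too, leaving the majors further from peak. A common angle correction could then lower an exponent that ought to rise.

1. Convert readings to tip forces, correcting for bite direction, contact position and sensor leverage.
2. Rotate each scanned mandible to obtain fibre length L, pennation φ and in-lever Li against opening angle. Measure muscle volume V and out-lever Lo.
3. Model force as σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo. Lacking Messor values, borrow the leaf-cutter stress σ = 1.16 MPa and shape β = 5.34.
4. Fit the angle giving optimal fibre length Lopt separately per class, using at least eight workers within about 25% of the scanned ant's mass. This step matters most.
5. Regress these angles on mass, pooling only if they agree.
6. Divide each force by the fraction of peak its own curve predicts, then compare the refitted slope and its confidence interval with two-thirds.

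Such a shift has been inferred in just one species, so check that yours survives dropping thinly sampled classes.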